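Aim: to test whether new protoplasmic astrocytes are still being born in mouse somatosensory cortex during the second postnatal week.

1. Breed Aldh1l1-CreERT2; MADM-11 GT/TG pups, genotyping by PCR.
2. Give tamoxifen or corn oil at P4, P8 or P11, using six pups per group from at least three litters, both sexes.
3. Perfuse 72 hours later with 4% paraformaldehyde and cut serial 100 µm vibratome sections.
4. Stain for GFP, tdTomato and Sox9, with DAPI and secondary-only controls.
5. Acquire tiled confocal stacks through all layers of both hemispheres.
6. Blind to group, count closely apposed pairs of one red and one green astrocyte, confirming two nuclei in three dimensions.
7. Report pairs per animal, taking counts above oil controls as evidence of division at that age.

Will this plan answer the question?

The logic depends on whether a red cell beside a green cell really requires a division. In MADM, recombination in a cell that has not replicated its DNA restores both reporters in that same cell, making it yellow. Separate red and green cells arise when recombination follows replication and the recombinant chromatids segregate into different daughters. Cre activity in postmitotic astrocytes therefore should not create the pairs being counted.

Next I wonder about timing, since tamoxifen and its metabolites linger in pups. Perfusion closes each window at 72 hours, so the P8 and P11 groups cover P8 to P14, as intended. Earlier pairs produced by leaky recombination should also appear in the oil controls. Aldh1l1 is expressed in some ventricular progenitors too, but closely apposed sisters in cortex after only three days fit local division much better than joint migration. Sox9, cortical position and the bushy morphology revealed by the reporters should identify protoplasmic astrocytes adequately.

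Could unrelated red and green cells meet by chance? Inducible recombination between chromosomes is rare, so this should be uncommon, and each single-colored cell would itself have come from a division. Confirming two nuclei in three dimensions deals with overlapping processes.

That rarity does limit sensitivity, as do slow reporter accumulation and sisters moving apart. These all cause undercounting, however, and the aim is to establish whether division occurs. Serial sections through both hemispheres provide broad sampling, while the P4 group, when local proliferation should be brisk, shows whether the method detects pairs within 72 hours. An empty P11 group would mean division was below detection, which is weaker than showing that it had stopped.

I am fairly confident that none of these risks undermines the design, and I would go ahead as planned. Pairs above oil controls after P8 or P11 dosing would be good evidence that new protoplasmic astrocytes are still being born in the second week.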